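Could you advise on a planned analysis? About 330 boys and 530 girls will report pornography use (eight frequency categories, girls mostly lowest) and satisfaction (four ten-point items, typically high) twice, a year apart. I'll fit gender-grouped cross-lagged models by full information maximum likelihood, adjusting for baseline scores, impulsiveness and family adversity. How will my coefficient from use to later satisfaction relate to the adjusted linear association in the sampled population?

Skewed, bounded scores violate the normality assumed by the likelihood, but the coefficient depends little on that assumption. With complete data, a saturated two-wave model reproduces least squares slopes, which consistently estimate the population's best linear approximation whatever the distribution. A satisfaction ceiling may compress differences in underlying contentment, but that compression is equally part of the population association between measured scores.

Standard errors are more exposed. If covariates explain roughly 30% of later satisfaction, standardized errors will be about 0.046 for boys and 0.036 for girls. Even if only a fifth of girls report any use, about 100 remain above the floor, so predictor variation does not run out. Should unequal variances make the true error 20% larger, the girls' interval half-width would grow from roughly 0.07 to 0.09. That could change a borderline significance verdict without moving the estimate.

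Dropout could cause bias if it depends on unobserved later satisfaction beyond the modeled variables. As a rough illustration, losing 20% of participants whose slope differs by 0.05 would shift the coefficient by 0.01, well below sampling error. Their slope would need to differ by about 0.2 to rival it.

The coefficient should therefore be an approximately unbiased estimate of each gender's adjusted linear association in the sampled population, given data reasonably close to missing at random. Expect 95% margins of roughly ±0.09 for boys and ±0.07 to ±0.09 for girls in standardized units, and use robust standard errors for the intervals.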